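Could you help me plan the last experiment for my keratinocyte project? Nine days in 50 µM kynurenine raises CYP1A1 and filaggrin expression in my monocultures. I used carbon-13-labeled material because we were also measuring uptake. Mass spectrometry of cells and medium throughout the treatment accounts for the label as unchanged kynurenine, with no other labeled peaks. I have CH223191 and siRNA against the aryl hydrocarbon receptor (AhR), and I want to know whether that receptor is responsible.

Go ahead with the AhR experiment. A response that takes days can be misassigned when cells turn the supplement into something active, as macrophages do when they make quinolinate from kynurenine. One would then inhibit the conversion and add back the product before studying receptors. Your label stays in kynurenine in both cells and medium over the whole treatment, so you have no detectable conversion to inhibit.

Set up vehicle and kynurenine wells, each with and without CH223191, keeping the solvent equal. Replace the compounds at every feed. Repeat the comparison with two independent AhR siRNAs and a nontargeting control, and confirm that the protein stays depleted through day nine. Include an established AhR agonist to show that both interventions work.

Read CYP1A1 within the first day and both genes at the end. Track viability and confluence too, since crowding alone promotes keratinocyte differentiation.

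If the drug and the knockdowns each remove the induction in healthy cultures, report it as AhR-dependent. Judge the two genes separately, because they need not share a mechanism.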